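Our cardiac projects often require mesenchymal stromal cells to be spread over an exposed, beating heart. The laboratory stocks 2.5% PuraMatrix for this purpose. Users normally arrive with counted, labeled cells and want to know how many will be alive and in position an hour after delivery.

1. Keep NaOH out of the peptide, because neutralizing first causes clumping and extra cell death.
2. Discard any neutralized batch. Sonication restores viability, but the coat disappears from the heart within an hour.
3. Prepare 1.6–2.0% peptide in about 10% sucrose, which does not trigger gelation.
4. At application, mix 1:1 with cells in Hanks' balanced salt solution, whose salts start setting the 0.8–1.0% gel. Its pH of 4–5 is tolerable for an hour.
5. Check your cells' viability against saline and their one-hour retention on the heart, because bench adhesion can mislead.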